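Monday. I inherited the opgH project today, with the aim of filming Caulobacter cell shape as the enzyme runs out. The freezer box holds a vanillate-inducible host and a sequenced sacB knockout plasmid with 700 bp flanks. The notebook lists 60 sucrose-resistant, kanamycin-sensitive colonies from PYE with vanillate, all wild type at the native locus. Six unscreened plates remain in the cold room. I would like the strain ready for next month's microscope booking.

Those six plates are tempting, but matched flanks should have given around thirty deletions already. The yield in PYE may be essentially nil, so I will spend my time rebuilding in M2G.

Could PYE really be at fault when induced OpgH depletion strains grow happily in it? Yes, because getting through transformation and selection is a different demand. Periplasmic glucans protect cells at low osmolarity, and PYE is dilute. That explanation remains a guess, since M2G also changes nutrients and growth rate, so I won't count on salting the PYE.

Recovery broth, kanamycin plates, outgrowth, sucrose plates and patches will all be M2G with 0.5 mM vanillate, at 30°C. The inducer stays because losing OpgH kills cells on minimal medium too. At three to five days per plating, I should pour today.

I will check the outcome by PCR on about 24 candidates, priming outside the flanks, then spot any hits with and without vanillate. Washed cells should bulge near the stalked pole after roughly five hours in inducer-free PYE. If the movies later need a fluorescent marker, that transformation goes back into M2G.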